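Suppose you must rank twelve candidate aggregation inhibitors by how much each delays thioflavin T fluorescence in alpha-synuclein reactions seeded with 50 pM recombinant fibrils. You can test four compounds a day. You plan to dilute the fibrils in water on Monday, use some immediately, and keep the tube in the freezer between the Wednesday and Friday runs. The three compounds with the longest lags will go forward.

**Question 1. Why might the longest lags fail to identify the best inhibitors?**

Monday's seed dilution is unfrozen, Wednesday's has been thawed once, and Friday's twice. In one RT-QuIC assay, and possibly others, unsonicated wild-type fibrils in water give markedly shorter lags after freezing in liquid nitrogen and thawing at room temperature. The change is greatest at low concentrations and is larger after five cycles than after one. If your seeds behave this way, a good inhibitor tested on Friday could look worse than a mediocre one tested on Monday. A correction borrowed from another seed dose would not work, because the shift depends on concentration.

**Question 2. How would you find out whether frozen dilutions are usable in your reactions?**

Prepare water dilutions for 50 pM and 50 nM final, and divide each into two portions. Freeze and thaw one portion once by your intended method. Keep the tube type, mixing and time spent liquid equal. Run all portions in triplicate on a single plate that includes unseeded wells.

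A gap larger than the spread among replicates calls for confirmation on a second day and continued fresh dilution. Agreement permits single-use aliquots frozen once, with later checks against fresh dilutions as they age. It does not justify refreezing Monday's tube.

**Question 3. How should the screen run in the meantime?**

Above all, every compound must meet seed with the same diluent and freezing history. Daily dilution from single-use, snap-frozen stock at −80 °C achieves this, though it has not been shown to beat uniformly frozen dilutions. Include seeded vehicle controls and unseeded controls on every plate, keep the solvent concentration equal, and express each delay relative to that plate's vehicle wells.

For this screen, dilute a new stock aliquot each morning, then rerun the leading compounds together from one dilution to choose the final three.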